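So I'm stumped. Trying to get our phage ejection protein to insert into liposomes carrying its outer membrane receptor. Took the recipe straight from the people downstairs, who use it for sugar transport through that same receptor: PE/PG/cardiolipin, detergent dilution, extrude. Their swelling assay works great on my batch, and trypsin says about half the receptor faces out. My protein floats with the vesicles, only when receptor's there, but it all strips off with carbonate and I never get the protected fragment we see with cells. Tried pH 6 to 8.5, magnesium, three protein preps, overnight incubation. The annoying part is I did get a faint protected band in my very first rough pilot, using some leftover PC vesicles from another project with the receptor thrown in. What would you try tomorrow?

I'd repeat the pilot alongside your current prep, because my best bet is the lipid, followed by detergent that came in with the receptor. Your protein evidently docks, and swelling only shows that the pore works. A bilayer that suits the receptor's own job can still block a partner that has to insert itself.

Tomorrow, compare the pilot's PC and PE/PG/cardiolipin vesicles, each with receptor either properly reconstituted or thrown in as before. Add a reconstituted sample spiked with the pilot's amount of detergent.

- If only PC works, it's the lipid, since PE and cardiolipin can raise the barrier to insertion. Match the leftovers exactly, because chain length and saturation can matter as well as headgroup, then add the others back singly. If you can't identify them, compare DMPC, held at 25 °C, with DOPC. DMPC suits the self-inserting toxin CdiA on BamA, but your protein's preference may differ.
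- If thrown-in receptor or the spike works, detergent is probably loosening the bilayer. Titrate it below solubilizing levels, and confirm with detergent-removing beads.
- If only thrown-in receptor works and the spike doesn't, suspect LPS or another copurifying factor lost during reconstitution. Try adding rough LPS from the host strain.

Include receptor-free vesicles of each lipid and both proteins in detergent without lipid, since micelles alone could produce a protected fragment. Believe the band if it floats, resists carbonate and matches the size from cells.

If nothing works, try host outer membrane vesicles with and without receptor. Success there points to a missing outer membrane component or a still unsuitable bilayer, while failure suggests you need another phage protein or an inner membrane contact.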